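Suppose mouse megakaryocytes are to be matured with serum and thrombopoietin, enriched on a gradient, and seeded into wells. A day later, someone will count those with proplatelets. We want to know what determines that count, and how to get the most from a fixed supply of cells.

Seed N cells. If a fraction s survives and a fraction f of survivors forms proplatelets, the count is P = N × s × f.

Omitting serum after enrichment raises f in at least some marrow and fetal liver cultures, so retaining it can sacrifice yield. However, losing round cells also raises f, leaving P unchanged.

Since the response differs across labs, measure all three outcomes at 24 hours in both media, fixing N and thrombopoietin, for three independent preparations. Choose serum-free medium when P and f rise and s stays acceptable.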